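A hurried reader of a brain blot may take one strong band as abundant secreted amyloid precursor protein. However, the full-length protein runs at nearly the same height, and an antibody to their shared domain lights up both. Secretion is overestimated. In general, a test based on what two substances share cannot apportion the signal between them.

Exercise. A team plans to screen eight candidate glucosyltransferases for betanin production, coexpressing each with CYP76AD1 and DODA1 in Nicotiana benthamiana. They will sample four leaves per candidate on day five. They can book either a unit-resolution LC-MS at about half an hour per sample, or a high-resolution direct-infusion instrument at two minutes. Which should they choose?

Solution. The step being tested is one that the host may also perform in its own way. If background and desired products coincide in the measurement, background is scored as success. Here m/z 551.15 corresponds to the blot's band, and a host-made glucoside to the full-length protein. Inactive candidates could therefore be credited with making betanin. Unlike the proteins, these compounds have exactly equal masses, so finer mass resolution gains nothing.

Choose the LC-MS. Without a working added glucosyltransferase, expect mainly gomphrenin I, on the limited evidence available, probably because a host enzyme modifies betanidin at position 6 instead of 5. It also absorbs near 538 nm, so retention time must decide. Resolve both standards on C18, confirm assignments by separate spiking, and include two-gene leaves and a known 5-O-glucosyltransferase as controls. Count a candidate only if the peak at betanin's position rises above the two-gene background.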